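Split-half reliability is meant to show whether a test measures people dependably, by comparing two halves of one session. Scores for directed attention to shapes or their details pass this check yet repeat poorly a week later, probably because a passing mental state colours both halves.

Likewise, reinjecting one PCR product tests only the instrument that sizes the DNA. With long repeat tracts, a fresh reaction can give different peaks, possibly because few templates amplify. Each check leaves an important source of variation untouched.

**Exercise**

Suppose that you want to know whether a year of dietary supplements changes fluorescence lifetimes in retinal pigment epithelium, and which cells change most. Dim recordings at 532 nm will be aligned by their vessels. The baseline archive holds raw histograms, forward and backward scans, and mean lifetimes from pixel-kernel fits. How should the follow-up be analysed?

**Solution**

Following cells invites a switch of analysis between visits. Diagnostics computed within an analysis cannot reveal what switching does. Here the fitting scheme corresponds to the single session or reaction, and both schemes can give reduced χ² near 1 while disagreeing. Unlike chance PCR peaks, however, this difference will not average away.

In dim retinal data, pooling each cell's photons can give longer mean lifetimes than kernels, perhaps because the slow tail is better sampled. The supplement would get the credit.

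Process both visits identically. Sum raw histograms per cell, omit one-pixel borders, and fit two exponentials by maximum likelihood with at least 300 photons. Since laboratories' findings vary, and counts and estimator can matter, measure the offset against kernel fits of the same recordings. Identify changing cells by their phasor coordinates, as individual fit components remain unreliable.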